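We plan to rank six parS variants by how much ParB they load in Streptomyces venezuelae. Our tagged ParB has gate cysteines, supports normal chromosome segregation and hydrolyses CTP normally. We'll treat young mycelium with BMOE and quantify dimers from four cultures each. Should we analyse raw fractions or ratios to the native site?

Most people would query the tag, but normal segregation shows that your fusion works.

Either analysis, though, treats the current size of a pool as the flow into it, and a pool that drains quickly can stay small even when much enters. Fly cells expel ingested dextran within minutes, so their brightness after long labelling can hide a large uptake defect.

Your pool is closed clamps. If they reopen rapidly, you'll be ranking noise and may discard good sites. In Bacillus subtilis, T22C cross-linking is barely detectable with every parS present, apparently because much bound ParB is open, while hydrolysis-blocked E78Q closes largely without parS. Neither measures loading, and I suspect the same for yours.

Base the ranking on ChIP-qPCR. Measure recovery relative to input at each variant, its flanks and a distant locus, against a no-parS baseline. First run both assays on the native and no-parS strains: enrichment without extra dimer would confirm my suspicion.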